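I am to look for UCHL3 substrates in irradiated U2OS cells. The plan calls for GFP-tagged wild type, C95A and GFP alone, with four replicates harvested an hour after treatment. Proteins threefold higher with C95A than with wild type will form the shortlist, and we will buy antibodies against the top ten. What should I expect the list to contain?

Everything has to pass one test before I examine it in any other way, and that test describes how a typical substrate behaves. Real cases that behave differently will vanish together, while the survivors make the assumption look sound.

Fly geneticists meet this after excising a transposon. A line can give a normal-sized PCR band yet lack detectable protein, possibly through a small distant lesion, so screening for obvious deletions throws out a useful mutant.

My obvious deletion is enrichment with C95A. I couldn't deduce whether any substrate lacks it, but Ku80 is known to: wild-type UCHL3 pulls it down and deubiquitylates it in vitro, whereas C95A loses detectable binding, probably because free ubiquitin occupies the site. I should expect a list without Ku80, and perhaps without others like it.

I'll therefore treat wild type versus GFP as a search in its own right. Each bait gets tested against GFP, at twofold enrichment and a 5% false discovery rate, and hits from either stay. Proteins consistently found only with wild type remain candidate substrates. If a pilot ubiquitin blot shows strong mutant-specific bands at 8–17 kDa, I'll order their antibodies first.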